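Plankton recorders towed behind merchant ships go wherever trade takes them. Over decades, the waters they sample can show no warming although the surrounding region warms, possibly because routes drift into colder areas. In general, a sample that moves can cancel a real trend.

Consider a worked case.

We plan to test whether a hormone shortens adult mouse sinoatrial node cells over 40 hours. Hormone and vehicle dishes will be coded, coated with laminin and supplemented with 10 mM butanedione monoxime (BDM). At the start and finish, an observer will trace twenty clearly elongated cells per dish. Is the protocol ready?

Not yet, because nothing fixes the coverage, and a search for good specimens drifts toward whatever has changed least. The observer's path is the shipping route, and the dish is the ocean. Shortening will be underestimated, so controls may seem stable and the hormone inert. Here, however, the background change may itself be preventable.

Cells in BDM can shorten and round up like unsupplemented cells, leaving just a few that look fresh. The reason is unknown. Substitute 20 µM (S)-nitro-blebbistatin, which can hold both length and spindle fraction steady. Findings differ among laboratories, so first compare both supplements with plain medium in about three isolations. In pilot and experiment alike, image random wide fields at 0 and 40 hours, recording length, cell number and the percentage of all cells still elongated.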